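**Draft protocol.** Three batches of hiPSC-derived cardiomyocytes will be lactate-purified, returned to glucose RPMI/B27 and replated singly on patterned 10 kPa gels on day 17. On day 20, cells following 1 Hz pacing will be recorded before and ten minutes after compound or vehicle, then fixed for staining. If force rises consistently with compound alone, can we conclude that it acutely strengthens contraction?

**Comments.** A change in beat rate could alter force, but pacing holds that constant. I also considered whether you're relying on early vigour to last, since conditions that help at first can prove costly later. Glucose-fed cells, though stronger on day 20, can weaken and die sooner than those left in lactate through day 40, especially on stiff gels. Findings are mixed across labs, so anyone tracking cells that long should compare both media.

That decline takes further weeks of culture, and your cells are fixed on day 20, when glucose is adequate. The result would support an acute increase in force under these conditions. Proceed as drafted:

1. Restore glucose after purification and replate on day 17.
2. Record the paired measurements on day 20, then fix.
3. Compare geometric mean force ratios for compound and vehicle across batches.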